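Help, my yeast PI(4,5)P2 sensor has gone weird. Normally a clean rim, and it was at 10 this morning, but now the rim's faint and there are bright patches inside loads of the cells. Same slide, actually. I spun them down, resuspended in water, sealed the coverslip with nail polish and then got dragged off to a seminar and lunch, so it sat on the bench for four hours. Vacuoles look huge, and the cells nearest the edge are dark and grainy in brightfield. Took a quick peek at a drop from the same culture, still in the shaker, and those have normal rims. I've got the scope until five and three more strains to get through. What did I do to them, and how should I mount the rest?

You almost certainly starved and suffocated them. Four hours sealed in water runs down ATP, so plasma membrane PI(4,5)P2 falls and the sensor leaves the rim. Water and starvation also explain the big vacuoles, and the grainy cells at the edge were probably killed by nail polish solvent. Your shaker cells have normal rims, so the strain is fine. Bin that slide and mount the rest like this:

1. Leave the cultures shaking and prepare one strain at a time, just before imaging. Aim for an OD600 of about 0.4 to 0.8, and dilute any that are getting dense now.
2. Spin 1 ml at about 3,000 g for a minute and resuspend in 30 to 50 µl of synthetic medium with 2% glucose, or whichever sugar they grew in. If they're in YPD, wash once in synthetic medium to cut the autofluorescence.
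3. Put about 3 µl under a 22 mm coverslip and leave it unsealed. Don't press, as squashing stresses them too.
4. Find and focus in brightfield, and finish within about ten minutes. Make a fresh slide if you need more fields.

If they drift or you need longer, use a glass-bottom dish coated with 1 mg/ml concanavalin A for ten minutes and rinsed. Let the cells settle for five to ten minutes, then cover with medium. A 2% agarose pad made in medium also works, with VALAP or Vaseline if it needs sealing.

Retake the first strain on a fresh mount so that all four are comparable, and check that the rims in each slide's last field look like those in its first.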